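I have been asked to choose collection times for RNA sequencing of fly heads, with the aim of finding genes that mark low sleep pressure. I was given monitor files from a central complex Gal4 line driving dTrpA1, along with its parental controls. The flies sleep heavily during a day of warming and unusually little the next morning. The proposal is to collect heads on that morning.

A hasty gene list could label the aftermath of nerve cord activation as low sleep pressure. This driver's brain cells might induce sleep while its cord cells cause the wakeful morning.

Before collecting, I will rerun it with and without tsh-Gal80, checking by GFP that the cord goes dark and the brain target stays labelled. I will test Gal80's effect on induction and recovery separately, correcting for baseline and controls. If induction holds but the drop disappears, I cannot use that morning as evidence of discharged pressure. If both survive, homeostasis remains plausible.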